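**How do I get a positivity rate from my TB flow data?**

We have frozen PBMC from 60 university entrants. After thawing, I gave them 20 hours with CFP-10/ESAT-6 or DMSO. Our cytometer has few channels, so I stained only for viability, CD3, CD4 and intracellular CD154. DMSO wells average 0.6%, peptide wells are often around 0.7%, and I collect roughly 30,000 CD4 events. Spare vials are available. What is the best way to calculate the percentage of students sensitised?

You can't get that percentage from this panel yet, or even a lower bound. At your background and event count, the 95% counting error on a difference is about ±0.12 percentage points, which exceeds your typical rise. More events would not remove non-specific activation caused by stimulation, either. For now, call it CD154 upregulation of unconfirmed specificity.

Thaw the spares and add IFN-γ, TNF and IL-2, sharing one channel if necessary. Check the DMSO background, then make cytokine-positive CD4 cells your readout. For each student, tabulate positive and negative cells in both wells, run a one-sided Fisher's exact test, and apply Benjamini–Hochberg across students. Use the Bayesian model MIMOSA instead if you have it. Your numerator is the students who pass a 1% false discovery rate and also reach three times their DMSO frequency. Expect to miss some faint responses.

CD154 alone does not disappoint in every lab, and the data are sparse. Test yours by putting known IGRA-negative and IGRA-positive students through exactly the same protocol.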